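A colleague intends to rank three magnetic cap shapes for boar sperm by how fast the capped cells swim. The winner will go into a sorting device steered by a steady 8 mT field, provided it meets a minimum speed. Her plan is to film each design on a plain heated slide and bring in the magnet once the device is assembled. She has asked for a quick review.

The magnet belongs in the screening. Static fields of 5–10 mT make capped bull sperm about 1.6 times as fast along their paths without detectably changing beat frequency, so field-free values run about 40% low. If boar cells behave similarly, she could reject a usable cap. Their gain, if any, might also vary with shape, which makes a blanket correction unsafe. She should follow about ten swimmers per design with the field off, on and off again, measuring path speed and straight-line progress, and choose the cap from the 8 mT results.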